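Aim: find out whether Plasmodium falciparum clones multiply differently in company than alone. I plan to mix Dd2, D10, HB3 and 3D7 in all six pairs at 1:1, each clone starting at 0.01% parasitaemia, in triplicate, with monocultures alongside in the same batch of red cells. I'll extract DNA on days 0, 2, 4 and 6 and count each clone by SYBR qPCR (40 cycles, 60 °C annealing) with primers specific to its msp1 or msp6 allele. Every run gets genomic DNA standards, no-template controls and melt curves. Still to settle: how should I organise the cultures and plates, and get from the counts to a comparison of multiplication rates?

Mixtures start with twice the monocultures' total parasitaemia. This matters only near the end: at roughly eightfold per cycle, they could reach 10% by day 6. Use 1% haematocrit, change medium daily, and check smears, dropping day 6 throughout if growth flattens.

Run 30 cultures (18 mixed, 12 single) from synchronised rings, in randomised positions. Sample equal volumes. Keep each culture's time course on one qPCR plate, with monoculture DNA confirming primer specificity.

Convert Cq to copies using each clone's standards, then regress log10 copies on cycle number. Multiplication per 48 hours is 10^slope. Compare each clone's slope alone and with each partner, treating cultures as replicates and correcting for twelve comparisons.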